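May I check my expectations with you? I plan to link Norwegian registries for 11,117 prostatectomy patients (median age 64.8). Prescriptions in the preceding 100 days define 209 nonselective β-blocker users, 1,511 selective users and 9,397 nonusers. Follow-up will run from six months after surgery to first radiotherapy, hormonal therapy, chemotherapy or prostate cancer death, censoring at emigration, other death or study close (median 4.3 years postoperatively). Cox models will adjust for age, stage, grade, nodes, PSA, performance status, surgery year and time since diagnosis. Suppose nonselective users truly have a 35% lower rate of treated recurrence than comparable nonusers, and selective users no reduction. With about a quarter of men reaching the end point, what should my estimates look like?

Your end point records a treatment decision or prostate cancer death, so anything that keeps a man from being treated could resemble protection. Earlier death from other causes among β-blocker users is one candidate. However, your Cox model estimates a cause-specific hazard, and men who die leave the risk set, so extra deaths do not automatically lower the rate. Bias requires those dying to have been unusually prone to recurrence after adjustment. In men fit for prostatectomy at about 65, other deaths should affect only roughly 3 to 6% over this period. Even double that among users could hardly produce a 35% reduction.

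Doctors might also withhold salvage treatment from men with cardiovascular disease. Surgical selection, adjustment for performance status and counting hormonal therapy all limit this. If nonselective drugs did nothing and general ill health suppressed treatment, you would expect selective users to look protected too, so their estimate is a useful check, although the indications do not overlap completely.

The main limitation is precision. If about 25% of nonusers reach the end point, a hazard ratio of 0.65 implies about 17% of nonselective users, or roughly 36 events. That compares with roughly 380 events among selective users and 2,350 among nonusers, giving standard errors for the log hazard ratios of about 0.17 and 0.055. Power for the nonselective comparison is then roughly 70 to 80%, so a miss is possible but less likely than detection.

You should expect an adjusted hazard ratio near 0.65 for nonselective users, with a 95% confidence interval of roughly 0.47 to 0.91, and near 1.0 for selective users, with an interval of roughly 0.90 to 1.11. Your design should recover the supposed pattern in treated recurrence, although the size of the nonselective benefit will be loosely estimated.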